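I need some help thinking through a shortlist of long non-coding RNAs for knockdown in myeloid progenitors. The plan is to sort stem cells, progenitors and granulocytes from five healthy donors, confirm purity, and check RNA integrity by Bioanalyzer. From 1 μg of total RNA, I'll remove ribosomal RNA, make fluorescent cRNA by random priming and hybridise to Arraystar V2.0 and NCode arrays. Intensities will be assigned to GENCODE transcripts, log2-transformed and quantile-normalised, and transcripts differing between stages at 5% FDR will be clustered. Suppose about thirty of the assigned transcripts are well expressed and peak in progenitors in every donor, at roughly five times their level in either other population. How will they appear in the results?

A fivefold difference is about 2.3 log2 units, so a handling effect would have to be both large and stage-specific to hide your transcripts. The step I would consider first is sorting and lysis, because granulocytes contain little RNA and plenty of nuclease. Degradation could make transcripts look falsely low in that population. However, your Bioanalyzer check would reveal serious damage, random priming tolerates moderate fragmentation, and poor granulocyte RNA would not remove the difference between progenitors and stem cells.

Ribosomal depletion and labelling also have side effects. Depletion probes can remove partly complementary transcripts, while amplification and dye incorporation favour some sequences. These biases follow the sequence, so they largely cancel when you compare the same transcript across stages on the same platform. Neither step requires a poly(A) tail, so non-polyadenylated RNAs are retained. Any remaining distortion should be far below fivefold for well-expressed transcripts.

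The arrays will miss RNAs for which they have no probes, which limits how complete your shortlist can be. That does not affect these thirty, since they are already among the assigned transcripts, although some may be represented on only one platform.

You should therefore see all or nearly all thirty pass the 5% FDR threshold and show a low, high, low profile across stem cells, progenitors and granulocytes. Expect the progenitor peak to be roughly 2 log2 units, or somewhat less where the arrays compress the ratio. If you cluster by correlation or on row-scaled values, they should fall together in a progenitor-high group, possibly alongside other transcripts with the same pattern. That group is a sound starting point for your knockdown shortlist, with priority for strong signals that agree between the arrays wherever both carry probes.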